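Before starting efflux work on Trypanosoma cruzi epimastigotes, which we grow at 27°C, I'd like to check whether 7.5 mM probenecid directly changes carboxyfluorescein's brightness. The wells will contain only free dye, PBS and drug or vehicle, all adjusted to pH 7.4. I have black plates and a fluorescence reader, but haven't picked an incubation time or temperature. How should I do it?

Best answer. People will warn you that this dye is sensitive to pH, but you have matched that. Choosing a temperature for an inhibitor comparison can also be tricky, because a slow process leaves little difference between blocked and unblocked samples. In live epimastigotes, probenecid can look almost inactive at 27°C yet work clearly at 37°C, probably because warmer control cells expel dye faster.

For that to happen, though, cells have to be taking up and releasing dye. Your wells contain no cells, and the dye is already in its fluorescent form. There is no loading or export for warming to accelerate, and no gap that needs time to develop.

Do an ordinary interference check at room temperature. Choose a dye concentration within the reader's linear range, prepare triplicate drug and vehicle wells, and include dye-free blanks for both. Mix, leave for a few minutes in the dark, read them together, and compare the blank-subtracted signals.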